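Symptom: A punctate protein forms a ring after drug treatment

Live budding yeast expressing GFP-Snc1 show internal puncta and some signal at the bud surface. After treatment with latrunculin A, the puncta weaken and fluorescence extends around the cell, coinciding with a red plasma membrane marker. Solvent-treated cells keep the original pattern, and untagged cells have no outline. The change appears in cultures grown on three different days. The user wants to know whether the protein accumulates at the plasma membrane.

The usual approach is to compare treated and control cells, exclude autofluorescence, and confirm the ring's position with a membrane marker. Its flaw is that these controls cannot reveal whether the tag put the protein there. That matters especially for mTagBFP2 fusions, which can show spurious surface signal on some days and look normal on others. They need confirmation with a different fluorescent protein across independent experiments.

Here the tag is GFP, so the cause of that artifact is absent. Use the usual approach with the strain you have.

1. Confirm that drug and solvent samples had matching solvent concentrations, incubation times and imaging settings.
2. Use the untagged cells to establish background, and check that the red marker does not bleed into the green channel.
3. Draw intensity profiles across cells in a central z-section. The green peaks at the edges should coincide with the red peaks.
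4. Define a ring before scoring. Because Snc1 normally appears at the bud surface, require signal around the mother cell as well.
5. With sample names hidden, divide the number of cells with rings by the number of cells scored. Compare drug and solvent values separately for each day.
6. Measure background-subtracted peripheral fluorescence as a fraction of whole-cell fluorescence. This separates redistribution from a general rise in brightness.
7. If both measures consistently rise with treatment, report that GFP-Snc1 accumulates at the plasma membrane.

This reading fits the known biology, since Snc1 returns from the surface by endocytosis and latrunculin A disrupts the actin needed for that step. Green fusions can have other localization faults, so name the construct in the report, but nothing in these observations calls for rebuilding it.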